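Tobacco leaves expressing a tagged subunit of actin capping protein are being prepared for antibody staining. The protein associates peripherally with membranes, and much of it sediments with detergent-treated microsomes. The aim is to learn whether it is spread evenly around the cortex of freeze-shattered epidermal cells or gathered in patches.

Crosslink first with fresh 400 µM MBS for 20 minutes, then with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde for an hour. Both baths use PIPES-EGTA-magnesium buffer, pH 6.9, with 0.05% Triton.

Fluorescence requires both antibody access and retained protein. Detergent improves access but can remove aldehyde-fixed complexes, as happens to ARP2/3 despite its Triton-resistant sedimentation. Anchoring should therefore precede permeabilization in 0.1% Triton, and merely choosing saponin supplies no anchor. For capping protein this is an extrapolation, so include MBS-free and untagged controls, verifying access with actin antibodies.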